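Dear student,

Anyone making light-cured peptide gels would expect tighter assembly to improve curing. Instead, removing the molecules' charge to drive them together can hinder polymerisation, probably by packing them in the wrong orientation for the reaction.

Plant biologists can overshoot too. When seeds soak for a day in bacteria that deliver gene silencing, a thick suspension silences fewer seedlings than a thin one, possibly by provoking defences. Moderation wins in both.

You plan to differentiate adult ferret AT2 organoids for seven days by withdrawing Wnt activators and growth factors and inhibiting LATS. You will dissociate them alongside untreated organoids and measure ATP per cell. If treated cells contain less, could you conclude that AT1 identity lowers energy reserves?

Only one group receives an extreme treatment, and extremes can compromise the material they produce. Your double induction is the forced assembly or thick suspension. In adult human organoids it can, for unknown reasons, impair health and make dissociation damaging. If ferrets are similar, you could credit identity with ATP lost through injury.

In human cultures, AGER appears without withdrawal, so test the inhibitor in complete expansion medium too. Monitor digestion every four minutes for up to thirty, and compare live AGER-positive singlets per dome. If the response carries over, you should get mixed, mostly transitional cultures. Validate AGER sorting, then compare ATP in live positive and negative cells from the same digest.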